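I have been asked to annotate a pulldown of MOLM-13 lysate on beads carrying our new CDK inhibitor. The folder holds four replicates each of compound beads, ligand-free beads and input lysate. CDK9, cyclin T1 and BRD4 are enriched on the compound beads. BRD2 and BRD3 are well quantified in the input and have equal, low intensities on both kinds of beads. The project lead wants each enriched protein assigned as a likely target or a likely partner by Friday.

My first thought is that BRD4 came down with CDK9-cyclin T. Before I write that, I should recall when this reading goes wrong. Kinase inhibitors can sit in bromodomain acetyl-lysine pockets, even without an obvious mimic, and varied ligands such as VI16743 enrich BRD2, BRD3 and BRD4 together. With that pattern, or a ligand known to produce it, I would call the proteins putative direct binders despite recovering CDK9.

Our compound is new and has no such record, so the other family members are my guide. BRD2 and BRD3 have similar bromodomains but lack the C-terminal motif that BRD4 uses to recruit CDK9-cyclin T. Here they are no higher on compound beads than on the control. Both are well measured in the input, so they were available and detectable. The control is also the right one, since ligand-free beads carry no analogue that might bind bromodomains and hide an enrichment.

The sign of family-wide bromodomain capture is therefore absent. The only member enriched is the one equipped to bind the kinase complex, and that complex is present. The ordinary interpretation fits, and I will proceed with it.

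First, I will check that enrichment over ligand-free beads is consistent across replicates, as I do for any hit. Second, I will list CDK9 as a likely direct target. Third, I will list cyclin T1 as its partner and BRD4 as a likely partner captured through CDK9-cyclin T. Fourth, I will put BRD2 and BRD3 in the background group and include their input values, so that readers can see the basis for the assignment.

If the project later needs firmer evidence, I would titrate a selective CDK9 inhibitor and see whether BRD4 follows the kinase off the beads. Friday's table asks only for likely assignments, so it can go out without bromodomain mutants or further pulldowns.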